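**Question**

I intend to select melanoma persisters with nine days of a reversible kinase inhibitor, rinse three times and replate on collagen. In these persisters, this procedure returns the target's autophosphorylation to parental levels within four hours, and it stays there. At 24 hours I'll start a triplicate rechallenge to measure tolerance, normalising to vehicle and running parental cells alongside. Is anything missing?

**Best answer**

Reusing treated cells as the untreated reference always makes me pause. If the first exposure is still working, a second has less left to do, and the cells appear more indifferent to it than they are. That is the risk with alectinib persisters, whose ALK stays suppressed after a day in fresh medium.

For that bias to arise, however, inhibition has to last into the assay. Your target is fully active about twenty hours before dosing and remains so. That information concerns the kinase itself, in the same cells with the same handling, so it settles the matter.

Your vehicle wells are a valid uninhibited control. Keep the overnight replating, dose at 24 hours, and compare the normalised persister and parental curves as planned.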